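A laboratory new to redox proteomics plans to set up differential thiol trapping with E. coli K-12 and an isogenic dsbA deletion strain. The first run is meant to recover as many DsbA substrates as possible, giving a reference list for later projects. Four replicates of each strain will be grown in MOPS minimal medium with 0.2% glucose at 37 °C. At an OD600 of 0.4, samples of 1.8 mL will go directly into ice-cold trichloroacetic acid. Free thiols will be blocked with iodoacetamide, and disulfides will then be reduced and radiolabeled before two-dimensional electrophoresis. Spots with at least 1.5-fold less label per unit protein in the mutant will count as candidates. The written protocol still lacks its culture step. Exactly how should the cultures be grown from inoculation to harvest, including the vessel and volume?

What limits the number of substrates I can recover? A substrate scores only if it stays reduced without DsbA. If it is fully oxidized in the wild type, background oxidation above 1/1.5, or 67%, in the mutant will hide it.

Would the usual shaken flask allow that? It might. MOPS medium lacks the cystine of rich broth, but it contains trace metals, and shaking supplies oxygen continuously. Assuming dilution by growth at 0.7 per hour, oxidation at 1.4 per hour gives 1.4/(1.4 + 0.7), or 67%. Real rates could lie well to either side, so I cannot predict how many substrates would be lost. Acid trapping cannot undo that oxidation, which favors restricting oxygen during growth.

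Would DsbA still work in the wild type? I expect so, because DsbB can pass electrons to menaquinone when oxygen is scarce.

Is a full, sealed tube enough? Assuming 0.4 g of dry cells per liter per OD unit, harvest represents 0.4 × 0.4 = 0.16 g/L. At an assumed 20 mmol of oxygen per gram formed, demand is 0.16 × 20 = 3.2 mM, against about 0.2 mM dissolved. Even at severalfold lower demand, oxygen runs out well before harvest.

Can fermentation finish the growth? An assumed yield of 0.12 g per gram on 2 g/L glucose gives 0.12 × 2 = 0.24 g/L. That is probably enough, but too close to settle by calculation.

What would I write, then? Grow four independent colonies per strain overnight in the stated medium at 37 °C. Dilute each to an OD600 of 0.02 in prewarmed medium, completely filling a 15 mL screw-cap glass tube. Seal it without headspace and incubate at 37 °C without shaking. Follow density through the unopened tube, calibrated against a cuvette, inverting before each reading. At 0.4, open it and immediately transfer 1.8 mL into the ice-cold acid.

I am moderately confident that this will reveal more substrates than shaken flasks, although proteins expressed only aerobically may be missed. My one precaution is to confirm beforehand that both strains are still growing at 0.4 in these tubes.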